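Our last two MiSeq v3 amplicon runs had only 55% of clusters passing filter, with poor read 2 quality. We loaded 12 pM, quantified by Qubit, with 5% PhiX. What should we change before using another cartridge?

The likeliest cause is overclustering of a low-diversity library. I'd drop to 7 or 8 pM and raise PhiX to 20%. First, check cluster density, thumbnails and percent aligned for both runs in Sequencing Analysis Viewer.

- Crowded images or density above about 1,000 K/mm² support overclustering. Aim for 600 to 800, and trust the images, since overloaded runs can underreport density.
- Reasonable density with strongly skewed base composition points to low diversity. Extra PhiX helps now, and staggered primers help future libraries. If PhiX aligned well below 5%, suspect underestimated library concentration or poorly denatured PhiX.
- A sharp quality drop partway through the reads suggests adapter or primer dimers, which cluster efficiently and which Qubit cannot distinguish. Check a TapeStation or Bioanalyzer trace and remove small peaks with a 0.8x bead cleanup.

Quantify the final pool by library qPCR if you can, and calculate molarity from the full length, including adapters. Denature with freshly diluted 0.2 N NaOH. Some decline late in read 2 is normal at 2 x 300, so use 2 x 250 if your overlap allows it.

If density was moderate, the pool is clean and PhiX reads were also poor, send Illumina both run folders and the lot numbers before using another cartridge. They may replace kits lost to reagent or instrument faults.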